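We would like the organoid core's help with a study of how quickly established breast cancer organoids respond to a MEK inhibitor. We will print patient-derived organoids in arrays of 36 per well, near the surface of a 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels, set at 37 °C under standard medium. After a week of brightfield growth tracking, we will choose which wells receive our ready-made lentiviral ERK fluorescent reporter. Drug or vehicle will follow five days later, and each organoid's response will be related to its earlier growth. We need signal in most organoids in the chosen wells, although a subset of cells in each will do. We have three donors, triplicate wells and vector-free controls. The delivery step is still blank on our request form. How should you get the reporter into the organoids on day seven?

Each organoid has to keep its identity and structure, because you will relate its drug response to its first week of growth. Our usual route of releasing organoids, fragmenting them and infecting in suspension would destroy that link. Transducing before printing would preserve it, but would give up your choice of wells on day seven.

That seems to leave microinjection, yet 36 organoids in triplicate wells from three donors means over three hundred punctures per treatment arm. Wounding can itself activate ERK, and I would only accept that labour and disturbance if virus could not get in from the medium.

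Our reason for thinking it cannot comes from organoids buried in domes of concentrated Matrigel, which strongly hinders a particle about 100 nanometres across. Your geometry and material are different. The organoids lie near the surface, so the path is short, and half the mixture is soft microgels. I would not expect virus to pass through the alginate itself, but the boundaries between microgels and Matrigel may offer routes that a uniform gel lacks. The Matrigel between them could still hold virus back, so access is plausible rather than assured, but nothing here shows that it is blocked.

I also expect virus to reach mainly the outer cells. That is acceptable, since you need only a subset in each organoid, although the readout will chiefly describe those cells. Slow growers should still be infectable because lentivirus does not require division, and five days is normally enough for expression. Your vector-free wells will distinguish reporter signal from autofluorescence. I see no reason to loosen the gel by chilling or chelation, which could shift the arrays.

I would add the lentivirus directly to the medium over the intact gel on day seven, in a small volume at 37 °C, leave it overnight and then replace the medium. I am moderately confident this will label most organoids. My one precaution is to try two or three virus doses beforehand on spare week-old arrays from each donor, scoring the fraction of organoids with usable signal five days later.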